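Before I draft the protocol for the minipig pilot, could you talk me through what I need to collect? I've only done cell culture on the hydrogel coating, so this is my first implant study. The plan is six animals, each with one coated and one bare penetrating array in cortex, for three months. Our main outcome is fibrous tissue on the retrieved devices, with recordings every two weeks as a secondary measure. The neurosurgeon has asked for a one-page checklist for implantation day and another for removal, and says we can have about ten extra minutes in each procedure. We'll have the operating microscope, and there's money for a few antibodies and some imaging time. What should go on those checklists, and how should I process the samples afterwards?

Collect the tissue left behind as well as the arrays. A coating that simply releases tissue more easily can look antifibrotic. If the study is terminal, I'd perfuse with the arrays in place.

Implantation checklist:

1. Record device ID, coating batch, sterilisation and side, randomising three coated arrays to each hemisphere.
2. Photograph the arrays beforehand and the cortex before insertion, with a scale and the surface vessels in focus.
3. Note hydration time, insertion settings, attempts and bleeding.
4. Photograph seating and orientation from above and the side, since exposed shank invites fibrous ingrowth.
5. Record dural closure and cable anchoring, keeping both sides identical.
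6. Measure impedances, repeating at each recording alongside unit yield and noise.

Removal checklist:

1. Take final recordings beforehand, and have labelled fixative pots ready.
2. Photograph each undisturbed array, noting lift, tilt and adhesions. Swab anything suspicious.
3. Cut around adherent dura at a fixed margin, say 2 mm.
4. Video the withdrawal, noting resistance and where tissue tears.
5. Photograph the device and its bed, then fix it with the tips protected.
6. Collect dura, implanted cortex and distant control cortex, marking orientation. If animals recover, ask for a dural biopsy.

Processing:

1. Fix devices in 4% paraformaldehyde overnight at 4°C, and 5 mm brain slabs for about 48 hours. Store in PBS with 0.02% azide.
2. Image whole devices wet, using DAPI and second harmonic generation for collagen (about 900 nm excitation, 5 micron steps). With only a confocal, stain for collagen I.
3. Normal pia also contains collagen and can pull away over the tips, mimicking scar. Trace any vessels in the view facing the tips, mirror the tracing and overlay it on the pre-insertion photograph. Matching paths indicate pia, though scar may coexist. Large late spikes on those electrodes suggest it moved at removal.
4. Sink the brain in 30% sucrose and cut 30 micron sections across the tracks. Buy pig-reactive GFAP, Iba1 and NeuN antibodies, and use picrosirius red for collagen.
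5. Score base, shanks, tips and retained tissue separately and blind, leaving out identified pia. Analyse them as six pairs, with and without tissue of uncertain origin.

Rehearse on a spare coated array first, because hydrogels can shrink, peel or trap antibody. On both surgical days, bring someone just to take notes, which should keep you within ten minutes.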